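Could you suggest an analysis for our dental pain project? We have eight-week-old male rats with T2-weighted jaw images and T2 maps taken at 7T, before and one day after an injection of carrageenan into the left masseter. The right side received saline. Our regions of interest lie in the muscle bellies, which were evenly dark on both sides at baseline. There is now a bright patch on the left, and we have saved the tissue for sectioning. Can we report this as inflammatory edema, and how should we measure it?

Most people would read the new bright patch as edema and compare its signal with the opposite side. That is the right approach here.

This reading causes trouble in the molar pulp horns of young rats, which are routinely T2-bright without any inflammation. A bright horn under caries therefore says little, and one has to look for wider spread or a dark zone at an exposure. Your regions are in muscle that was evenly dark before injection, so there is no normal bright spot to mistake for disease. You can proceed as usual.

1. Align each animal's two sessions, and confirm that the sequence settings and coil placement match.

2. Outline both muscle bellies on corresponding slices using anatomical landmarks. Leave out fat, bone, large vessels and any visible needle track. Code the images so that the reader does not know the treatment.

3. Divide mean left intensity by mean right intensity at each session. Subtract the baseline ratio from the follow-up ratio. The saline side matters most here, because needle injury and injected fluid can also raise the signal.

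4. On the maps, calculate the change in mean T2 on the left minus the change on the right. A positive value supports edema and is much less affected by distance from the coil than raw brightness is.

5. Combine slices into one value per rat for each measure, and report the group mean with its confidence interval.

6. Examine matching sections for separated fibers and inflammatory cells, since T2 reflects tissue water without identifying its cause.

If the treated muscle gains more signal than the saline side and the sections agree, report inflammatory edema.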